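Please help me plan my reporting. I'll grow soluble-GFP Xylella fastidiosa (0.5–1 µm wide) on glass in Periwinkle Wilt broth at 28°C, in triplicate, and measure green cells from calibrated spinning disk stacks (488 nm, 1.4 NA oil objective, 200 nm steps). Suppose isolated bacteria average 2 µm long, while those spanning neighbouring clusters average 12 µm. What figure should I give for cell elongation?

Dividing 12 µm by 2 µm gives me six, but I want to check that I am measuring the same kind of object in both groups. An isolated bacterium has two clear ends, whereas a bridge could be about six ordinary cells joined end to end. That error would affect only the long group, so it would not cancel.

Would I miss those junctions? With GFP and a 1.4 NA objective, lateral resolution is roughly 0.2 to 0.25 µm. Soluble GFP fills the cytoplasm, and divided cells have rounded poles separated by their envelopes. At widths of 0.5 to 1 µm, a chain should therefore look beaded, with intensity dips about every 2 µm, and 200 nm steps sample its depth adequately. I might miss an early septum, but erasing the difference would require missing about five junctions per bridge, consistently. That seems unlikely, and Xylella can form filamentous cells. An intensity profile along each cell in the existing stacks would document this.

I also wonder about blur at the ends, since adding the same length to both groups does not cancel in a ratio. If it adds roughly 0.2 µm, the corrected ratio is 11.8 divided by 1.8, or about 6.6. That barely affects the conclusion, although it argues against quoting decimals.

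Finally, a cell has to be long enough to span a gap to count as a bridge. This leaves the measured lengths valid, but I would describe them as a difference between groups, without claiming that bridging caused the growth.

I would report about sixfold elongation: "Cells spanning neighbouring clusters averaged 12 µm, approximately six times the length of isolated cells (2 µm)." That is 10 µm longer, or a 500% increase, with the fold value being the clearest figure to give.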